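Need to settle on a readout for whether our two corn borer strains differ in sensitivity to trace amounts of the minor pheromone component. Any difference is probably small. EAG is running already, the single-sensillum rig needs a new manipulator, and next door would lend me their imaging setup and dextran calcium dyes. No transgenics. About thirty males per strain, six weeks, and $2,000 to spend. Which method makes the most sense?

I'd buy the manipulator and do single-sensillum recordings. The minor component has its own neuron, usually the smaller-spiking cell in European corn borer trichoid sensilla, so you can measure its sensitivity directly. EAG would probably bury a small difference in the summed response, and learning dextran fills could consume most of your males.

1. Order or borrow the manipulator now. A good manual or used one should cost roughly $1,000 to $1,500, leaving money for electrodes and pheromone.

2. Check isomeric purity by GC, since contamination with the major component drives the neighboring cell and obscures the small spikes. If these are E and Z strains, their minor components are opposite isomers, so check both stocks.

3. Spend two weeks on setup and about five males per strain. Try tenfold steps from 0.1 ng to 10 µg on filter paper, then choose five or six half-log steps around threshold, plus one high dose.

4. Over the next three weeks, record from 15 to 20 males per strain, aiming for three sensilla each. Match age, antennal region and time in scotophase, and alternate coded strains daily.

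5. Give 200 to 500 ms puffs in ascending order, a minute apart, with solvent blanks and fresh cartridges daily. Finish with the major component to confirm cell identity.

6. Compare the dose needed for a preset increase in firing over blank, using the male as your replicate. Twenty per strain detects a difference of about 0.9 standard deviations, so report the confidence interval to show what you could have missed.

If you can't separate the spikes by the end of week two, fall back on EAG with all remaining males, accepting that a null result will say little.

Doses that seem to do nothing in single sensilla may still drive the population. Imaging the glomerulus pools many receptor axons and might reveal those responses, though that's uncertain with dextran in moths. Consider it as a follow-up if someone next door can already fill those axons densely, and check that the signal exceeds blank and grows with dose. Read it alongside your spike curves, since terminal calcium can differ without a difference in firing.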